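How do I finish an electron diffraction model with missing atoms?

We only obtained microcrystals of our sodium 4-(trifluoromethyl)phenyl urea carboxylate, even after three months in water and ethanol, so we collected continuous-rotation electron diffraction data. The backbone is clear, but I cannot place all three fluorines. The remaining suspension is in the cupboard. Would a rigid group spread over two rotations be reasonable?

First confirm that fluorine is still there. Months in that solvent can change CF₃ on such a salt into COOH, and a rigid group would impose the wrong shape. Calculate a difference potential map without the terminal atoms. A planar carbon with two neighbours roughly 123° apart suggests carboxyl. Since incomplete electron data can also hide atoms, spin down your suspension and analyse the supernatant and washed solid by accurate-mass negative electrospray, looking for a 23.998 Da loss. How commonly this happens is unknown. Model rotation only if the crystals retain CF₃.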